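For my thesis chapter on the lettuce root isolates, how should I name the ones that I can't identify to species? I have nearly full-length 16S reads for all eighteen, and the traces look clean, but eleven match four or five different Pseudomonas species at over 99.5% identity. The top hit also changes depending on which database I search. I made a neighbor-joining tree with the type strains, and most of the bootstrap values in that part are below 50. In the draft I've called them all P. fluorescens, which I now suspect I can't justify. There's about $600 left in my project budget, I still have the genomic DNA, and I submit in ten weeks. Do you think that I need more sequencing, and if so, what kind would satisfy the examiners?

Call them Pseudomonas sp. followed by the isolate code, adding "a member of the P. fluorescens group" where your tree supports that. You're right that the species name isn't justified. Your reads are fine, but 16S cannot separate these close relatives, and examiners should accept genus names with that explanation unless your conclusions depend on species identity.

With your budget and time, though, I'd Sanger sequence rpoD for all eleven, since it resolves Pseudomonas much better. Use the published PsEG30F and PsEG790R primers, which amplify roughly 750 bp, and read both directions. Expect about $150 to $250 and two to three weeks. Build a maximum-likelihood tree with type strain sequences and 1,000 bootstraps. About 98% identity or better to a single type strain, with good branch support, justifies a provisional assignment. For ambiguous isolates, add gyrB or keep "sp."

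If one or two isolates carry the chapter, spend the remainder on draft genomes, typically $100 to $200 each, and send them now. Average nucleotide identity above 95 to 96% against a type strain is the accepted species standard, and the free TYGS server provides a complementary identification. Some may match no named species, which is common for root isolates.

In the thesis, tabulate each isolate's closest type strains, percent identities and accession numbers, and collapse branches below 50% support in the 16S tree.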